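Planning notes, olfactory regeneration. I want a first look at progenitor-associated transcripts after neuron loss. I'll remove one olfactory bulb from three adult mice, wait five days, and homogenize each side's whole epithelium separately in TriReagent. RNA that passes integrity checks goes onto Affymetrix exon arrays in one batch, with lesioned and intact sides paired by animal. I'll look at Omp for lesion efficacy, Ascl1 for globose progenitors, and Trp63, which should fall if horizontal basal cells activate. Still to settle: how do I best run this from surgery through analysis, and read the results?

Run the paired design as planned. On the lesioned side, expect Omp to fall sharply, Ascl1 to rise and Trp63 to change little.

Aspirate one bulb under anaesthesia with analgesia, sparing the other, and confirm complete removal at dissection on day five. Collect matching olfactory regions from each side, keeping the septal sheets separate, and homogenize immediately. Check RNA integrity, hybridize all six samples together, normalize with RMA at gene level, and fit a moderated paired model. With three animals, rank candidates by effect size and consistency, report false discovery rates, and confirm the best by qPCR.

Could Trp63 from other cells hide a fall in horizontal basal cells? That would need a substantial second source, and within olfactory epithelium Trp63 is essentially confined to those cells. Neurons, sustentacular cells and globose progenitors dilute the signal without contributing much of their own. Respiratory basal cells do express it, but ordinary trimming to the olfactory region keeps their contribution small. Homogenizing is therefore fine.

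Lower Omp confirms the lesion in each mouse, and higher Ascl1 with proliferation transcripts indicates the globose response. Losing neurons raises every surviving population's share of the RNA, so read modest increases against Krt5 and Krt14. A clear Trp63 fall would support horizontal cell activation. A steady level would fit their usual dormancy after bulbectomy, when globose cells do most of the replacement.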